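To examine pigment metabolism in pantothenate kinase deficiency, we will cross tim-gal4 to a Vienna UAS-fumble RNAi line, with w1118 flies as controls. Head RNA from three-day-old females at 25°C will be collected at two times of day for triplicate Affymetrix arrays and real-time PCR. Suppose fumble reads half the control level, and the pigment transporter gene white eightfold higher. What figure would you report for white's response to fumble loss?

Suppose I reported eightfold and it proved wrong, even though the replicates agreed, PCR confirmed the arrays and fumble was halved. I would look for something that differs between the genotypes and that both assays measure faithfully.

Off-target silencing or general background variation could do that, but either would have to hit this particular gene very hard, and I have no reason to expect it. There is a much more direct explanation. The w1118 controls carry a deletion at the start of white and make little or no normal transcript. Both the tim-gal4 construct and the Vienna RNAi construct normally carry mini-white as their transformation marker. My knockdown flies therefore have two expressed copies that the controls lack, and the probes and primers will generally detect their RNA as white.

Could that account for eightfold? Easily, because I am dividing marker expression by something close to background. I would expect a large increase even if fumble were untouched, at both times of day. The transgenic flies should also have visibly coloured eyes, which confounds other pigment comparisons with the white-eyed controls.

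I would report no figure for white's response to fumble loss. The eightfold difference is most likely mini-white expression, and no true response can be extracted from it. Driver-only and RNAi-only flies would show each marker's contribution, but to measure regulation I would compare knockdown and control flies carrying the same wild-type white allele, using an assay specific to native transcript sequence absent from mini-white.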